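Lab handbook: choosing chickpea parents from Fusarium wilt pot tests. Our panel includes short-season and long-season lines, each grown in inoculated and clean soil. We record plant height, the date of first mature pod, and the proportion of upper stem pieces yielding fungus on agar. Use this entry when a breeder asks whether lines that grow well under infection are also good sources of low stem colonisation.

1. Take days to maturity (D) from clean pots, because infection can alter timing.

2. Divide mean infected height by mean clean height (H) to allow for inherited stature.

3. Score colonisation (C) at a common growth stage, because invasion can depend on stage.

4. Calculate r(H,D) × r(C,D) before advising the breeder. This is the key step, since traits with separate loci can still correlate through maturity. If late lines are more stunted and less colonised, the product is positive, and choosing by appearance tends to favour colonised lines.

5. Calculate [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], resampling lines for an interval. This shows what association remains beyond maturity, although it cannot establish cause.

6. Estimate the signs afresh each season, with shared reference lines. Stunting ranks can change, and the pattern in Verticillium-infected Arabidopsis may not hold in chickpea.

7. Choose parents on H and C separately, and compare any mapped loci with maturity loci, so that you do not select unknowingly for season length.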